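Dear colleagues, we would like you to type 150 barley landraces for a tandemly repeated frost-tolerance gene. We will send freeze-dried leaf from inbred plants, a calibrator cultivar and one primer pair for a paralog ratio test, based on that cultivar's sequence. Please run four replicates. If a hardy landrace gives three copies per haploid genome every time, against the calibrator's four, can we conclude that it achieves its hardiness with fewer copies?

Thank you for the details. That conclusion would rest on something failing to appear in one kind of measurement. When recovery depends on sequence, some targets are left out however often the measurement is made. Genome assemblers that start from short reads can omit entire gene clusters in very GC-rich bacteria despite deep coverage, possibly through library bias or repeat collapse.

Your test will count the copies that your cultivar's primers can amplify. At human beta-defensins, a variant in a primer site can erase one copy from the signal and leave a clean integer, most readily in a pseudogene. We don't know whether your landraces do this, but an inbred plant with one such copy per haplotype would read three instead of four. You could wrongly dismiss dosage as the source of its hardiness.

We would therefore report "3 detected, 4 not excluded". To go further, let us add two ratio tests with non-overlapping primer sites in the coding sequence and different reference loci. If all three give three, your lower count is well supported. If only the original does, we will sequence cloned products made with flanking primers to look for the variant.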